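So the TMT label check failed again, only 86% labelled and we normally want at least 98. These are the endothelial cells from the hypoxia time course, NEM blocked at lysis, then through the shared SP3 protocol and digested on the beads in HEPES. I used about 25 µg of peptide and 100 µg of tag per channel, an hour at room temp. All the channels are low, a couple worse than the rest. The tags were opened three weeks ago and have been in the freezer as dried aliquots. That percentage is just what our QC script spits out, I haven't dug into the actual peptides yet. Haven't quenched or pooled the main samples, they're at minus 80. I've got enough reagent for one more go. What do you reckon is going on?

My best bet is partly hydrolysed tag, since 4:1 is normally plenty and dried aliquots can pick up moisture. Next come low pH, an overly dilute reaction, or Tris or ammonium carried through SP3.

First, search the check run with TMT variable on lysines and N-termini, and NEM on cysteines and lysines. Free amines mean real underlabelling. NEM-blocked lysines won't relabel, and the script shouldn't count acetylated N-termini as failures.

If it's real, spot each channel on pH paper, then test a little tag on a few micrograms of standard digest. If that fails, buy fresh tag. If it passes, relabel a small sample aliquot at 4:1, with at least 1 µg/µl peptide in 100 mM HEPES, pH 8.5, and tag dissolved in anhydrous acetonitrile. If that stays low, desalt on C18 and retest before committing the rest.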